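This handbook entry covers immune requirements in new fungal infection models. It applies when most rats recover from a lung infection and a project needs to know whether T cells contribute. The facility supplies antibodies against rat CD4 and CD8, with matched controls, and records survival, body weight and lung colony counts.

Declaring T cells irrelevant after an uneventful double depletion could miss both subsets' effects, because a partial response can be worse than none.

1. Run control, CD4-depleted, CD8-depleted and doubly depleted groups together to expose hidden effects.
2. Power for the single depletions, and use log-rank tests against control at 0.05/3, because there are three comparisons.
3. Maintain depletion, weigh daily and count late lung colonies, because survivors may remain infected.
4. Compare all four groups to check your model's pattern, because the reversal comes from one mouse virus model and others differ.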